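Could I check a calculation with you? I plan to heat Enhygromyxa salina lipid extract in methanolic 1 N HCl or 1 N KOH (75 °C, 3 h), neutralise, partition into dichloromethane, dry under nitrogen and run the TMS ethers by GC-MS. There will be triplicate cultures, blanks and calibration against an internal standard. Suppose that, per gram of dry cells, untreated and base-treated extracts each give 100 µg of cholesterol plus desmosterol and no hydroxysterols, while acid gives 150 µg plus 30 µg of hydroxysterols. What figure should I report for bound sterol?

Let's put the totals on the board. Untreated extract gives 100 µg, base gives 100 µg, and acid gives 150 plus 30, or 180 µg. Base releases nothing, so there is little sterol ester. The acid gain points to acid-labile, base-stable conjugates such as glycosides.

Now, were those hydroxysterols really bound, or did we make them? Desmosterol has a trisubstituted side-chain double bond that hot acid can protonate, giving a tertiary cation at C25. Water can trap that to form 25-hydroxycholesterol. Appearing only after acid is therefore just what we would see from either a released hydroxysterol or an artefact, and reagent blanks cannot distinguish them. This could plausibly account for all 30 µg.

Does that change our sum? If the 30 µg came from bound desmosterol, it was bound sterol anyway. If it came from free desmosterol, only about 70 µg of the original free pool survived, so about 80 µg of the 150 must have been released. Either way we reach the same total, apart from roughly 1 µg of added water. Dropping the hydroxysterols and reporting 50 µg would undercount.

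We should also consider products we aren't counting. Methanol or chloride can trap the same cation, and acid can dehydrate some sterol to dienes. Those losses, like incomplete cleavage, push our estimate down. Taking desmosterol and cholesterol standards separately through the acid procedure will show how large the losses are and whether hydroxysterol forms.

So we report about 80 µg per gram of dry cells as net acid-released sterol in the extract, about 44% of the recovered total, and treat it as a minimum until recovery is checked. We should not describe the 30 µg as native bound hydroxysterol unless the desmosterol control shows that the treatment doesn't produce it.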